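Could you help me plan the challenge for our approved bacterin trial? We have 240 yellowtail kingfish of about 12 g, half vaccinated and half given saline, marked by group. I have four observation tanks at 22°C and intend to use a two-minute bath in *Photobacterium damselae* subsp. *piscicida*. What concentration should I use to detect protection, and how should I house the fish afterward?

Raising the concentration until enough controls die will probably fail, because intact kingfish show low, erratic mortality even at 10⁷ CFU/mL. A small wound makes mortality follow dose. With approval for wounding, anesthetize every fish and make one 1–2 mm tail cut just before bathing. The evidence is thin, so first pilot 10⁴–10⁷ CFU/mL in cut, unvaccinated fish alongside intact ones, and choose the concentration giving 60–80% mortality. Split both groups equally among your tanks, since uninjured tankmates rarely become infected. Check for spread with cut, sterile-bath controls in shared and separate water.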